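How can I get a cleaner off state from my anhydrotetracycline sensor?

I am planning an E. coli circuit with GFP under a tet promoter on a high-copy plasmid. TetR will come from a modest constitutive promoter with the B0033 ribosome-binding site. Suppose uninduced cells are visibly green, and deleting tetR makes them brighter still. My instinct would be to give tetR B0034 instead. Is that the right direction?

Best answer: Yes. You would go the other way for a heavily expressed activator such as BjaR, which turns its promoter on without inducer and makes a better E. coli sensor when translated less. TetR, however, is a repressor. It has to occupy the operators on all those plasmid copies to keep GFP off, so a shortage usually means more leak. Having more TetR may raise the anhydrotetracycline dose you need, so redo the dose curve afterwards. Put B0034 in front of tetR and leave the GFP cassette as it is.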